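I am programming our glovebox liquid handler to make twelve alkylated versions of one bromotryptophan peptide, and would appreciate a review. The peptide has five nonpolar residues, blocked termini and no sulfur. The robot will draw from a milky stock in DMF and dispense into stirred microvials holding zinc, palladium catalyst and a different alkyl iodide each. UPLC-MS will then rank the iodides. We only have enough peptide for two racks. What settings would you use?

The milky stock is the warning sign. Undissolved peptide will dispense unevenly, and poor solubility in DMF goes with sluggish Negishi coupling and heavy bromine loss. Your ranking could make perfectly useful iodides look bad.

Prepare the stock in dry DMF/DMSO at 3:2, confirm that it is clear, and give it 30 minutes of argon degassing. Use that blend for the other additions too, so the final ratio holds. Resist switching wholly to DMSO: it dissolves the peptide, but DMF-rich blends tend to couple better.

Each vial needs 4.4 equivalents of activated, dry zinc and 10 mol% Pd(amphos)2Cl2, followed by solvent, four equivalents of iodide and finally peptide. Seal under argon and stir hard at 40 °C for one to two days.

These proportions have little testing behind them, so pilot one iodide by hand at both 3:2 and 3:1 before filling a rack. Rank by product area at 220 nm, reporting remaining bromide and debrominated peptide separately. Ranking by bromide consumed would reward vials that merely lost their halogen.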